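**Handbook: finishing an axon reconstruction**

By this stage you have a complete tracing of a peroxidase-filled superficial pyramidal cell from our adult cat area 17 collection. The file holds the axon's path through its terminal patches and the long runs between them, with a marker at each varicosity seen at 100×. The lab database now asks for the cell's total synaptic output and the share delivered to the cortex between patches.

1. **Assign every marker to a compartment.** Label branched, bouton-rich territory as cluster and straight, sparsely beaded runs as link. A pooled count shows that links have fewer varicosities, but hides that each is also less likely to be a synapse.

2. **Write down varicosity sizes and the smallest you accepted.** Many on links are tiny, so the right conversion probably shifts with your cutoff.

3. **Convert each count with S = N × p.** N is the count and p is the synaptic fraction. Unless you have your own calibration, enter 1 for clusters and 0.55 for links. This step matters most. Nearly half of link varicosities contain mitochondria but no vesicles, and accepting them all almost doubles the output between patches. Correct unmyelinated links too, since the shortfall is not known to be limited to myelinated ones. Add the two estimates for the total, then divide the link estimate by that total for its share.

4. **Repeat with link values of 0.4 and 0.7.** The default is thinly supported, and even this range may be too narrow. Expect the total to move little if clusters dominate.

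5. **Check by electron microscopy when you can.** Pick varicosities under the light microscope from both compartments of several cells, across all counted sizes. Follow each through its full series of sections, looking for vesicles and a postsynaptic density. Leave the negatives in the denominator, or p will be inflated. Compare cells before pooling, since they may differ.

6. **Leave synaptic weights alone.** Postsynaptic densities appear similar in area in both compartments, although physiological strength is untested. Expect about four in five targets to be spiny neurons, on links as on the axon overall.

7. **Note where the counts came from.** Other species, ages, cell types or labels need fresh factors, especially if boutons often make several synapses. Counts of verified synaptic boutons need no reduction.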